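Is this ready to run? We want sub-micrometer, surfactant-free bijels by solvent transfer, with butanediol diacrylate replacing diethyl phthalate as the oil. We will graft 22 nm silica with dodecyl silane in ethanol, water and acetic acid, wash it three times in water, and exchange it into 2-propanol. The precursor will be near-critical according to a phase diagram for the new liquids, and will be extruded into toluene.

A new oil shifts the critical point, but your phase diagram takes care of that. The gap is that a catalyst is assumed to be gone because the product has been rinsed. Leftovers can determine how ionized a surface is, and changing the solvent need not erase their influence.

Your particles will leave the water at about pH 3. With diethyl phthalate, that gives domains roughly tenfold coarser than pH 8 does, although contact angles barely differ. The mechanism is unknown, so for your oil this is only a suspicion, but you could end up rejecting a usable monomer.

Add one step before running it: set the pH while the particles are still in water. Bring portions to measured values of 7 and 8 with 0.1 M NaOH, staying well below 10, and leave one unadjusted. Do this at 13% and 17% grafting, since the best pH depends on coverage. Exchange each twice into 2-propanol, cast, and measure pores across the full radius. If the behavior carries over, the finest networks should be among those raised to pH 7–8.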